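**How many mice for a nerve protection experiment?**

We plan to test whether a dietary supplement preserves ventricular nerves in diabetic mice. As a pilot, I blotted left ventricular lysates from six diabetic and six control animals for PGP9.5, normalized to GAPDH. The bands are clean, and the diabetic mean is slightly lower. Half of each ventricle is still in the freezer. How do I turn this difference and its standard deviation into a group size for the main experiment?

**Best answer**

Remeasure the pilot first, because neither number describes innervation. PGP9.5 is the deubiquitinase UCHL1, which cardiomyocytes also make. In healthy mouse myocardium, they supply roughly three quarters of it.

Your band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. Even with a generous f of 0.3, losing half the nerves gives R = 0.85. A fall of about a fifth in muscle expression looks identical, and GAPDH cannot separate the two. After infarction, rising myocyte expression can even strengthen the band while nerves disappear.

Use your frozen halves as follows.

1. Cryosection and post-fix one piece to check that fibers are preserved. In the main experiment, reserve tissue for sections before homogenizing.
2. Co-stain PGP9.5, cardiac troponin T and an independent nerve marker: tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones.
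3. Image matched regions, depths and orientations, setting thresholds against myocyte staining in each group.
4. Count only fiber-shaped profiles outside myocytes. This matters most, since whole-field intensity brings the muscle signal back.
5. Divide fiber area by myocardial area, average per heart, and divide by the control mean. Report myocyte size too, because larger cells spread fibers apart.
6. Confirm that the masks exclude stained myocytes and that the second nerve marker supports the result.

Then calculate group size from the standard deviation between hearts and the smallest preservation of fiber density worth detecting.

If sectioning fails, blot tyrosine hydroxylase against total protein. Call that endpoint sympathetic marker abundance, since expression per fiber can change.

The muscle share rests on limited evidence from young adult mice of one strain, and the remainder may not all be neuronal. Before trusting any bulk marker, establish its neuronal share in denervated or cell-specific knockout tissue.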